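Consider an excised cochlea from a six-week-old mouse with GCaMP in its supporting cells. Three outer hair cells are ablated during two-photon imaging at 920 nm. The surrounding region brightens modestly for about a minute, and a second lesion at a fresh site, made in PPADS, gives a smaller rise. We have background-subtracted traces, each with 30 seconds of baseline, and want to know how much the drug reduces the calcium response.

Detected light comes from both indicator and tissue, so the change from baseline is approximately

ΔF = C + T,

where C is calcium-dependent fluorescence and T is brightening that damaged epithelium can produce without indicator.

Both terms last about a minute, so timing cannot separate them. PPADS reduces both, giving a drop

D = (C − C′) + (T − T′),

where primes denote drug treatment. Thus D can be positive even when C is zero.

We therefore need tissue in which C must vanish. Ablate indicator-negative littermates with and without PPADS, holding age, turn, depth, power, gain and lesion size constant. Average several animals, because T is intermittent. Then

C ≈ ΔF(positive) − ΔF(negative), and

C − C′ ≈ D(positive) − D(negative).

Use ΔF here, since dividing by the negatives' dimmer baseline would inflate their contribution. Infer a drug effect on calcium only when both differences are clearly positive and the signal follows expressing cells. These estimates are rough, and T is poorly characterised, so it must be measured on the same microscope.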